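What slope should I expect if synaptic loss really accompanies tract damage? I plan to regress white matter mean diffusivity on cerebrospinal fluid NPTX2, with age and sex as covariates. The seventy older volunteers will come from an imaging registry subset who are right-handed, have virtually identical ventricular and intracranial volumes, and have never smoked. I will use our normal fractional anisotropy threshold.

Reply: You are pairing two readings that can both respond to anatomy, and an incidental trait can make its bearers look diseased. In a typical elderly sample, larger ventricles may dilute the protein while contaminating white matter voxels with fluid. That can produce a negative slope despite the threshold, and normally calls for refitting with head-size-adjusted ventricular volume.

But this requires ventricles to differ between people, and yours effectively don't. Something constant cannot generate a slope across your sample. Run the regression as planned. If your hypothesis is right, expect lower NPTX2 with higher diffusivity, though I can't predict how steeply. Report the coefficient and its confidence interval as usual.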